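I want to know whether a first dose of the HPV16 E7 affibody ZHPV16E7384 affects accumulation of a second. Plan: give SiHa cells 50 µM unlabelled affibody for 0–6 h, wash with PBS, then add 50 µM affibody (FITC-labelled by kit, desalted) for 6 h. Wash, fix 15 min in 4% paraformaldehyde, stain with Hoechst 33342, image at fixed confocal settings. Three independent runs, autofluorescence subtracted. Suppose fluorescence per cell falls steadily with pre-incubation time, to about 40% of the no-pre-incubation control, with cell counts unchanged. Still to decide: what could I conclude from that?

Let's follow the fluorescein from the labelling tube onward. Coupling to lysines could weaken binding or make the affibody sticky, and a little free dye could survive desalting. But we add the same preparation to every well. Indiscriminate uptake would give us a common background, tending to flatten the trend, so it is a poor explanation for a graded 60% fall.

Next, the label enters cells, where it can stay in endosomes, reach E7, or be degraded and exported. Acidic compartments quench fluorescein, so could pretreatment simply send it somewhere darker? Fixation and neutral washes largely collapse those pH gradients, making a 2.5-fold optical difference unlikely.

Finally, we wash and measure what remains. Surface-bound material could contribute, although confocal sections let us distinguish a rim from the interior. Anything that entered and left is invisible, so our number reflects both entry and retention. Unchanged counts argue against cell loss.

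We can conclude that a first dose reduces net accumulation of the labelled second dose, increasingly with exposure time, by about 60% under these conditions. That fits a saturable or downregulated uptake or retention process, but it does not tell us which, or establish that E7 occupancy is responsible.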